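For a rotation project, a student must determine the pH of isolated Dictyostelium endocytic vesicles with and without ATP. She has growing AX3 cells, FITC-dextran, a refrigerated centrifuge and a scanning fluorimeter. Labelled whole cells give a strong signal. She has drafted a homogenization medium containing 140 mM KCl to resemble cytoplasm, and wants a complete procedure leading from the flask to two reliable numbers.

Swallowed FITC-dextran reports the pH surrounding it at the moment of measurement. That pH reflects a running balance:

Net proton gain = pumping − leakage.

During cold isolation without ATP, pumping is essentially zero, so losses accumulate. External cations probably speed leakage by exchanging for internal protons. Above about 25 mM monovalent ions, these vesicles can alkalinize and aggregate, and later ATP may fail to rescue them. The drafted medium could thus distort both numbers. It follows that osmotic support should come from an uncharged solute, and that isolation should be short.

1. Feed exponentially growing cells 2 mg/ml FITC-dextran for two hours.
2. Prepare 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl and 1 mM MgCl₂, adding 1 mM dithiothreitol fresh. Potassium plus sodium comes to 2 × 6 + 6 = 18 mM, leaving little room for KOH or NaOH, so titrate to pH 7.3 with Tris.
3. Chill the cells in five volumes of this buffer on ice for five minutes, then pass them twice through a 5 µm polycarbonate filter.
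4. At 4 °C, spin at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each, keeping each supernatant.
5. Collect vesicles at 20,000×g for ten minutes. Skip density gradients and never dilute the sucrose, since either can cost acidity.
6. Resuspend in the same buffer with 10 mg/ml bovine serum albumin and 1 mM ATP, omitting ATP from the comparison portion.
7. Promptly measure the 494/450 nm excitation ratio at 518 nm emission against pH standards. Expect values in the low to middle sixes, slightly lower with ATP.
8. Add 2 µM nigericin, which should bring the reading near the buffer's pH.

Support for the threshold is thin, and findings differ among laboratories. Test it with a salt series at constant osmolarity, recording both pH and aggregation.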